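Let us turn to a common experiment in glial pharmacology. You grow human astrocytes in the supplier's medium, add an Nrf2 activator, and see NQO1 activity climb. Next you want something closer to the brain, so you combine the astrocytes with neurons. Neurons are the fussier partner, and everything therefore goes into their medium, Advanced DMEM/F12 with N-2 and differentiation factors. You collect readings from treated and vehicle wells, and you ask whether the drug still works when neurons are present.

Each of those readings reflects what the medium induced plus whatever the drug could add. This medium can push astrocytic Nrf2 to an apparent ceiling, so expect a drug acting through Keap1 to give roughly nothing over vehicle. You will be tempted to blame the neurons, the cAMP or the GDNF, but the baseline rises without any of them. You may want more replicates, but they only measure the same ceiling more precisely.

Change the base first, beginning with Neurobasal and B-27. Put astrocytes alone into that, the supplier's medium and your neuronal medium, at your planned density and timing. Give vehicle or 40 micromolar dimethyl fumarate for about 30 hours, and keep the assay linear.

Now take two ratios. Each vehicle over the supplier's-medium vehicle gives the baseline shift. Drug over vehicle within a medium gives the induction. You want a shift near one with induction preserved. If the baseline is up, compare Nrf2 siRNA with non-targeting siRNA, because NQO1 has other regulators.

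The evidence here is limited, and support for Neurobasal extends only to astrocytes alone, so confirm that your neurons differentiate and your co-culture responds.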